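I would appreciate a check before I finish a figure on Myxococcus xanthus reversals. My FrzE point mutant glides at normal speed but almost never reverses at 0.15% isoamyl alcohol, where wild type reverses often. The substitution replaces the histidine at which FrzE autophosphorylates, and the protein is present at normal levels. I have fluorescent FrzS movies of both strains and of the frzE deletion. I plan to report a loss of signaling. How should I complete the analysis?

Your reading is sound, and the standard comparison with the deletion will do. Scarce reversals at a high dose are ambiguous when a mutant has lost a brake, such as the FrzE receiver domain, while keeping a working kinase. That combination can apparently stop switching through excess signal. Your substitution removes the autophosphorylation site, so FrzE has no phosphoryl group to pass on and cannot be over-signaling. You have no reason to build an amplifier deletion and look for rescue.

Score the movies you have, ideally using cells followed for at least 10 minutes at about one frame every 15 seconds. Accept a direction change only when FrzS switches poles, since stick-slip movements can make up much of the apparent activity in a strain that rarely reverses. Divide verified reversals by tracked time for each strain, and show the variation among independent cultures.

Plot the mutant beside wild type and the deletion, with the speed and protein controls. If it matches the deletion, report that the histidine is required for stimulated reversals.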